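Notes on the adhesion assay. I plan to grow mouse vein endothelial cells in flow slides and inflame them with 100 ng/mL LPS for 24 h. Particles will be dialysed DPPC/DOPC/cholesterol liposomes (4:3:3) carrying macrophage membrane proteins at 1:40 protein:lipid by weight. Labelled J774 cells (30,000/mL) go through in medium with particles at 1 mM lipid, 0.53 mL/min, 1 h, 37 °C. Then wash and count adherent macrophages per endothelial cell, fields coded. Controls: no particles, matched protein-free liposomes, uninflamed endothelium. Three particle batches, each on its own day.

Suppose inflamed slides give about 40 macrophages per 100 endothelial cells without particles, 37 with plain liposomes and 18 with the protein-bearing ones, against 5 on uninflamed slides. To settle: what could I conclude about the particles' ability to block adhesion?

A fall in adherent macrophages could reflect blocking, injury or exhaustion of something during perfusion, so the quantities are worth comparing. One hour delivers about 32 mL and nearly a million macrophages. At 1 mM, lipid amounts to roughly 0.65 mg/mL and protein to 16 µg/mL. Assuming 100 nm vesicles of about 100,000 lipids, there are roughly 6 × 10¹² particles per mL, or 2 × 10⁸ per macrophage, each carrying a few dozen proteins. Even if only a small fraction bear useful adhesion molecules, they are unlikely to run out. They also reach the wall continuously, while macrophages accumulate over the hour.

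That large dose raises the possibility of toxicity. However, phosphatidylcholine and cholesterol vesicles are generally well tolerated for an hour, and 30% cholesterol limits their tendency to extract cholesterol from cells. More directly, the same lipid dose without protein only moves adhesion from 40 to 37. Injury would have to come specifically from the protein fraction, about 2.5% of particle mass, and disable about half the adhesion within an hour. That is unlikely for dialysed macrophage membrane proteins. Counting per endothelial cell also compensates for modest monolayer loss.

The particles meet both cell types, so they could act on the macrophages as well as occupy endothelial ligands. This limits the mechanistic interpretation, but either route would reduce adhesion.

The supposed results therefore support the conclusion that the protein-bearing liposomes inhibit macrophage adhesion to inflamed endothelium under these flow conditions, and that the effect depends on the incorporated protein fraction. Adhesion falls by 55% against no particles and about 51% against plain liposomes. After subtracting the uninflamed baseline, it falls from 32 with plain liposomes to 13, or about 60%. Identifying the responsible receptors and the cell being targeted would require antibody blocking or separate pretreatment of each cell type.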